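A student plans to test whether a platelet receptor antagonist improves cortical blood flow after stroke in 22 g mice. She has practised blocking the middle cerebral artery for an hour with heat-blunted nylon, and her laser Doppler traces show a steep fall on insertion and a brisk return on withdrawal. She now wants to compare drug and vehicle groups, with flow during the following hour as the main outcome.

That brisk return leaves the antagonist little to improve. Bare nylon obstructs mainly mechanically, so untreated flow can regain four-fifths of baseline or more, and an effective drug may seem inactive. Coating the filament with collagen, which activates platelets, is meant to add thrombosis that outlasts withdrawal.

Cut 6-0 nylon to about 20 mm, then heat-blunt, mark and disinfect it before coating. Dip the insertion end repeatedly in a 1 mg/ml suspension of fibrillar aggregometry collagen and air-dry it, aiming for about 5 µg per filament. Calibrate the dipping on a microbalance, where twenty filaments should gain about 100 µg. Recheck tip diameter, keep the filaments dry, and avoid heparin.

Recovery may fall to roughly a third of baseline, but the evidence is preliminary. First pilot coated against diameter-matched bare filaments in vehicle-treated mice. Calculate flow as 100 × signal / preocclusion baseline, require a fall below 20%, withdraw at 60 minutes, and record for another 60. Start the drug study once coated controls show a sustained deficit.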